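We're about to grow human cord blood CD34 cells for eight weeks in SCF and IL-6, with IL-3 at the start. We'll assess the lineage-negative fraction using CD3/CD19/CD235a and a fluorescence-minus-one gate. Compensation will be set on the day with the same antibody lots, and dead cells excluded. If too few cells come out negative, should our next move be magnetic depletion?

Spillover is the first thing people would query, but you compensate freshly and your control includes the other colours. What it doesn't include is any stand-in for the reagents under test. Without one, the consequences of simply adding material get mistaken for that material's particular function. Fly physiologists face this because their muscle expression driver, with no transgene attached, shrinks responses to transmitter packets. The reason is unknown, but a wild-type comparison pins the change on the transgene.

For you, the antibody molecule is the driver and its specificity is the transgene. Your recipe favours mast cells, and in long-term mouse IL-3 cultures these bind antibodies nonspecifically, producing a dim smear that is miscalled lineage-positive. I suspect the same in your human cells, though it needs checking. If so, you would underestimate purity and set about depleting contaminants that don't exist.

First run your full panel with the lineage antibodies swapped for controls matched in isotype, fluorochrome and concentration, with and without heparin alongside Fc block. If I'm right, the isotypes should give a smear on the mast cells, and heparin should reduce it. In that case, use the lowest effective dose that leaves true positives in fresh cord blood undimmed, treat sample and control identically, and take your boundary from the isotype tube.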